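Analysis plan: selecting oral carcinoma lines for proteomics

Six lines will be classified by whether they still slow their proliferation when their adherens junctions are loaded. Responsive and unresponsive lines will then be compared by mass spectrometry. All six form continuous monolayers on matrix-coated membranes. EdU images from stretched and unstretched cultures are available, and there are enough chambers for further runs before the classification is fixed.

Classifying from the existing images could label a line unresponsive when its junctional inhibition is intact. Stretch may simultaneously stimulate growth through focal adhesion kinase (FAK), even in lines nearly devoid of visible focal adhesions. The proteomics would then compare wrongly assigned groups.

Classification will therefore use new chamber pairs, both exposed to FAK inhibitor from two hours before loading until fixation. PF-573228 will be titrated per line from 10 µM to the lowest dose that suppresses stretch-induced Tyr925 phosphorylation and preserves attachment and proliferation. The arms will be vehicle, inhibitor alone, and inhibitor with either control or α-catenin knockdown. Strain will remain at 20% for eight hours, including a final two-hour EdU pulse.

The endpoint will be log(stretched EdU fraction / matched unstretched fraction), from at least four independent experiments. A line will qualify as responsive if this is negative under inhibition and moves toward zero with α-catenin knockdown relative to control knockdown. Imprecise estimates will remain unclassified.

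Because published findings are inconsistent, tests will be two-sided, and assignments will be checked with an independent way of blocking FAK.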